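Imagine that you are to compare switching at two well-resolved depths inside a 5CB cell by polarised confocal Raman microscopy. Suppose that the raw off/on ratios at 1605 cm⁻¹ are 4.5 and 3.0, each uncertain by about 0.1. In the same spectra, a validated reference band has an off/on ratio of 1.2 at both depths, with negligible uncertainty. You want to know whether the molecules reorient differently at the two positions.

When do raw ratios mislead in such a comparison?

They mislead when switching changes signal collection by different factors at the two depths. An optical gap then imitates different anchoring, and each spectrum needs normalising.

Does that apply here?

No. The reference gives the same factor at both depths, so it cancels. The raw values differ by a factor of 1.5, as do the normalised values, 3.75 and 2.5.

What should you conclude?

The gap is far beyond the uncertainty. Use the raw comparison and report different reorientation at the two positions.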